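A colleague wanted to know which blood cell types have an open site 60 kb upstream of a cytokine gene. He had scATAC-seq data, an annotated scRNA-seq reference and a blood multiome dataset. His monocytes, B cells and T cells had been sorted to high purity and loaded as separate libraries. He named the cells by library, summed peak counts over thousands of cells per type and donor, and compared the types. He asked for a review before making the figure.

The analysis is appropriate. Gene activity scores are worth preferring when identities must be inferred through a multiome from single nuclei, whose peak counts are mostly zero. Here the sort supplied the identities, so there is no label transfer to improve, and summing thousands of cells gives usable counts at individual peaks. A window covering the gene and 2 kb upstream would also miss the very site he is asking about. He should keep the peaks, compare normalized counts with donors as replicates, and make the figure.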